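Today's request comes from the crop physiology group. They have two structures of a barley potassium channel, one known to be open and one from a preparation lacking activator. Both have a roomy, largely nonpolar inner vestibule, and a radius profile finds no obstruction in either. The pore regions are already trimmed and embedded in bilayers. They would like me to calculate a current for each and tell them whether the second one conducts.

What could stop ions in a vestibule this large? Water could withdraw from it. That can depend on the helices edging inward and presenting more nonpolar surface, so the backbone has to be free. If I hold it at the experimental coordinates throughout, I may get an open-sized current that my own setup caused. Flexible side chains would not rescue that.

Here is what I will do to both structures.

1. I will minimize, then let water fill the vestibule for about 50 ns with backbone restraints of 1000 kJ/mol/nm².
2. I will delete all protein position restraints, which is the decisive step, and simulate at zero voltage for 200 ns or more. I move on only when water count, Cα separations of opposite inner helices, lining side-chain orientations and hinge hydrogen bonds have levelled off.
3. I will launch five to ten unrestrained runs of around 1 µs in 1 M KCl at 300 mV. The field is E = V/Lz, with Lz the box height. N net crossings in time t give I = Ne/t, with e the elementary charge.
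4. I will check that any tightening is slight, recurs between runs, spares the open control and preserves the assembly.
5. I will look for lipids slipping between subunits, since they can dry or collapse a pore. If they do, I will add cavity dummy atoms that weakly repel only tail carbons, verify water and current against unmodified runs without intrusion, and disclose the entry.
6. I will confirm similar hydration at 150 mV and 0.15 M salt.

A non-conducting verdict needs both water and current far below the control, though some water can remain. I will describe deposited and relaxed conformations separately. Support for this approach comes from few channels, so an extra set with the inner helices restrained would show how much relaxation matters in barley. None of it proves how the channel closes in the plant.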